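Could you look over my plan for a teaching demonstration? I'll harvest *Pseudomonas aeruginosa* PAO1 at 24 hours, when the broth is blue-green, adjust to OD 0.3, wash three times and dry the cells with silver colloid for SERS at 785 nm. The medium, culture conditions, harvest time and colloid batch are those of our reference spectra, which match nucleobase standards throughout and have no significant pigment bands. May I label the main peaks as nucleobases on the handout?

Yes, you may. Pyocyanin takes over the spectrum of washed, dried PAO1 at 6 hours of culture, so a nucleobase reading would mislead for that harvest. You are collecting only at 24 hours, at a fixed density, under the very conditions that give your nucleobase reference pattern. The colour of the broth does not change this, as a blue-green culture can yield cells with insignificant pigment bands. Run the demonstration as planned, and label the peaks near 663, 735 and 799 cm⁻¹ as guanine-, adenine- and uracil-related.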